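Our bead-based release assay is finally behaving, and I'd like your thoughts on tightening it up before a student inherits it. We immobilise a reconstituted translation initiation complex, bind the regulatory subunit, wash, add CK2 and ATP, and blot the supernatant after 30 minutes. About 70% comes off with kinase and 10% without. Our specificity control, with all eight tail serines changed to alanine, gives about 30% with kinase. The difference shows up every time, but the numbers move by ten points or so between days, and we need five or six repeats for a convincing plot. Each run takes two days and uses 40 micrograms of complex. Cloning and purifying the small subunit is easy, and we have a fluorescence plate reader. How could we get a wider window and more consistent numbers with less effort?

I'd move to a fluorescent subunit and read release as a time course in small reactions. Label a single cysteine away from the tail and binding surface with a maleimide dye, or use a GFP fusion, and check once against your blot. Start with 1 to 2 micrograms of complex per well on magnetic beads, in triplicate, with 0.01% Tween-20 in black low-binding plates. Sample at 0, 5, 10, 20 and 30 minutes, then elute what remains so that each well is expressed as a fraction of its own total. That removes most loading and blotting variation.

For the window, first run 8A without kinase, if your 10% background comes from wild type only. Eight alanines may weaken binding by themselves. If 8A still releases about 30%, it is leaky but fully resistant to CK2. Since cloning is easy, make smaller sets of substitutions, starting with serines that have an acidic residue three positions downstream, and keep the version with wild-type background and the least kinase response.

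If 8A releases only 10% without kinase, the extra comes from the reaction. Compare ATP alone, CK2 alone and both together. Release with ATP alone suggests a nucleotide or free magnesium effect, so match these across wells. Release with CK2 alone suggests competition or salt from its storage buffer. If it needs both, CK2 is probably hitting threonines or another subunit, so titrate it down in threefold steps. Pretreating the complex with CK2 and washing before adding the subunit will show which side is responsible. An earlier endpoint may widen the gap in any of these cases.

For the student, freeze single-use aliquots of complex, kinase and ATP, fix the temperature and wash timing, and include wild type and mutant with and without kinase on every plate. If your reader does polarisation and the dye-labelled subunit gives a good change on binding, you could drop the beads altogether and follow release continuously.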